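# Choosing a medium for *Candida albicans* damage assays

Clinical vaginal *C. albicans* isolates can remain yeasts or form only short germ tubes after 24 hours in shaken, serum-free DMEM, while the reference strain, SC5314, forms hyphae. Most do filament in buffered RPMI-1640. If you infect in DMEM because your epithelial cells grow in it, isolates may look harmless while your positive control works, although the evidence for failed damage assays is only anecdotal. In any assay, an unusually vigorous control cannot show that weaker strains will be detected.

Damage in RPMI depends on *ECE1*, the gene encoding the hyphal toxin candidalysin, so poor filamentation is a plausible reason for weak damage in DMEM. Alternatively, the filamentation defect may reflect buffering and culture format, with weak isolates simply falling below detection at a low inoculum.

For a workable assay, seed 5 × 10⁴ epithelial cells per well in 96-well plates, grow to confluence and serum-starve overnight. Infect in serum-free, phenol red-free RPMI at one yeast per 100 epithelial cells. After 24 hours, measure lactate dehydrogenase (LDH) in the supernatant alongside uninfected and reference controls. Serum promotes filamentation, but leave it out because it adds background LDH and can produce hyphal clumps.

On A431 cells, expect most vaginal isolates to cause roughly a tenth to a third of the reference strain's damage. The assay separates strong strains from weak ones, but finer rankings aren't established, and a negative result shouldn't be assumed to mean harmlessness in a host.

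The filamentation defect is known from one collection of vaginal isolates, shaken without epithelial cells in Gibco phenol red-free DMEM with 25 mM HEPES. Different buffering might change filamentation, and another cell line might change damage. For a similar system, start with RPMI if your cells tolerate it, and spend one plate comparing media.

Infect cells under CO₂ with the reference and four to six isolates in both serum-free media, at 1:100 and one higher dose. Include uninfected and full-lysis controls for each medium. Inspect hyphae at 4 and 24 hours, and read LDH at 24 hours.

DMEM remains reasonable for comparing the reference with its own mutants. For clinical isolates, keep it if both media give clear signals and similar rankings. If the higher dose rescues DMEM without saturating the reference signal, you can keep DMEM at that dose. If only the reference causes damage in both, try a longer infection or another medium before calling the isolates harmless. If they cause damage only in RPMI, use RPMI.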